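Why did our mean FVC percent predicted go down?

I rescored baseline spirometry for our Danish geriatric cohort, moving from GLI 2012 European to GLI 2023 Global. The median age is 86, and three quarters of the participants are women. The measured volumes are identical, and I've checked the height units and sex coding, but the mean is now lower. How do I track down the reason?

Most people would hunt for a bug, reasoning that pooling Europeans with groups that have smaller volumes must reduce the prediction. That works in midlife, but GLI 2023 is a fresh fit and can exceed every 2012 group. For FVC, it does so past roughly 78 in a 163 cm woman and 91 in a 177 cm man, and earlier in taller people. A drop is therefore expected in your cohort.

The suspected reason is that each ancestry's weight was constant across ages. Europeans still dominate the oldest weighted records, and the curve apparently absorbs this as slower decline.

To check your result, graph both predictions against age for each sex at your participants' heights. Confirm that each new percentage equals the old percentage × old prediction / new prediction. People beyond their crossover should lose points, those close to it should hardly move, and younger ones should gain.

Keep GLI 2023, as respiratory societies recommend, but also run GLI 2012 Other, which needs no ancestry assignment and retains the earlier age trajectory. Present both if your conclusions change. With so few very old people behind either reference, we don't know which is closer to healthy aging.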